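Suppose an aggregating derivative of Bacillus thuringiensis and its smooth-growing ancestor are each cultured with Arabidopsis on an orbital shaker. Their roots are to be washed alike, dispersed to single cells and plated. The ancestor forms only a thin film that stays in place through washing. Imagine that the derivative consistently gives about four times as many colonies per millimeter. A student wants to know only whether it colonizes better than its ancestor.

**When can washed roots give a misleading comparison?**
Aggregating strains can lose most of their biofilm in handling, which probably puts them too low in rankings of total load.

**Could that overturn this result?**
No. The ancestor keeps its film, and the derivative is already ahead. Any cells the derivative lost would only widen its lead, and the student is not asking for the size of that lead.

**What should the student conclude?**
The ordinary counts answer the question. Report that the derivative colonizes better, with no need to plate the washings.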